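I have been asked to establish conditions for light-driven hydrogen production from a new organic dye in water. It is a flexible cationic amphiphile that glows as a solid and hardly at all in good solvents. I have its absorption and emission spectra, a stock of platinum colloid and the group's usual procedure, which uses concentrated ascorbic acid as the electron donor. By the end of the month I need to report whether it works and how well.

The spectra suggest that this dye wastes its excitation through motion unless it is packed into aggregates, so my first job is to get it assembled in the reaction medium. I might expect a molar donor solution to do that by screening the charges, but the identity of the anion can outweigh ionic strength. Ascorbate can actually dissolve these dyes, probably by exchanging with their counterions, even when they start as iodide salts. I would then record a false negative.

I need a charge-diffuse anion that pairs with the headgroups, such as iodide or hexafluorophosphate. Chloride, bromide and nitrate are much weaker choices. Iodide is compatible with hydrogen evolution here, despite its reputation for poisoning platinum.

First, I will titrate sodium iodide into the dye in the real donor solution, measure fluorescence quantum yield and look for particles under the microscope. I will test activity where emission reaches its plateau. Any change of medium means another titration, since dilute acetate may need under a millimolar and molar ascorbate tens of millimolar.

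Second, I will start with 0.1 mM dye in 1 M ascorbic acid at pH 4 and add 3 nm platinum particles to about 8 µM platinum. Then I will add 25 µL of 1 M sodium iodide per millilitre of final mixture, purge with nitrogen and stir under white light at 100 mW/cm².

Third, I will form the particles quickly and give every batch the same thermal history. Heating and slow cooling can lower activity about tenfold, probably in part because larger crystals expose less surface. Emission suffers much less, so I must measure hydrogen directly.

Finally, I will run a matched vial with water in place of salt, and filter a reacted suspension to test both fractions. Activity should depend on assembly and follow the solid.

The amounts and the heating penalty come from one dye family with few replicates, so I will check both in replicate vials.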